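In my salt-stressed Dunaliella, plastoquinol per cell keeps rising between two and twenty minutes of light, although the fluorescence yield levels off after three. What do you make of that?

My best guess is that the photoactive pool settles within three minutes, while plastoquinone outside it, mainly in plastoglobules, is slowly reduced or exchanged. Extraction measures all of it, whereas fluorescence responds only to the part serving photosystem II. Salt stress may well enlarge that reserve.

Because your figure is per cell, net synthesis is the next possibility. The third is that the photoactive pool really is becoming more reduced, but nonphotochemical quenching or a state transition offsets the fluorescence rise.

Measure both oxidized and reduced plastoquinone at 0, 2, 5, 10 and 20 minutes, alongside an unstressed culture. A constant total means existing quinone is being reduced, while a rising total suggests synthesis or changing recovery, which you can check by extracting the residue again. Add saturating pulses to the fluorescence run, since falling Fm′ and qL would show that the flat yield is hiding further reduction.

The most telling test is to follow the 3 and 20 minute treatments with a couple of minutes of far-red. Extra plastoquinol that survives is probably outside the photoactive pool. Keep any rinses at the growth salinity, because Dunaliella bursts easily and lost cells will distort your figures.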